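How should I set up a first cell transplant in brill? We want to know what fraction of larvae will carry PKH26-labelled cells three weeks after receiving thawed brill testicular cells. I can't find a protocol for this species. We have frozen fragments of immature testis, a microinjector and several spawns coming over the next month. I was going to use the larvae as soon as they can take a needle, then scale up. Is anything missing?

Compare host stages before you scale up. The youngest injectable larvae can be poor recipients. In Senegalese sole, another flatfish, incorporation is best at the onset of metamorphosis, where about a quarter of larvae end up labelled, and injecting several days earlier or well afterwards gives less than half that. Timing differs between species, so this is a reason to test brill. If your host had an established window, you would follow it, even if it were earlier.

1. Use your successive spawns to have three groups ready together, one before metamorphosis, one at its onset and one late in it. Record their age, length and rearing temperature.
2. Thaw and dissociate enough testis for all three, allowing for the loss of about half the cells. Filter, wash and label it as a single preparation.
3. Anaesthetise the larvae and inject that preparation intraperitoneally into all three groups on the same day. If you followed one spawn and thawed a new vial at each age, a good vial could pass for a good stage.
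4. Rear each group alongside its uninjected siblings.
5. After three weeks, fix in Carnoy's solution to avoid fixative autofluorescence, and score the injected larvae against those controls.
6. For each stage, divide the number with abdominal label by the number injected. Keep survival as a separate figure.
7. Section a few positives from each group to see whether the label is inside the gonad.

Your present plan would give you one number, and if it were low you could not tell poor cells from hosts of the wrong age. With three stages you can act on the result. If the rates match, or the label lies outside the gonad, examine cell quality and your scoring. Otherwise, run the main experiment at the stage that gives the highest rate with label inside the gonad.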